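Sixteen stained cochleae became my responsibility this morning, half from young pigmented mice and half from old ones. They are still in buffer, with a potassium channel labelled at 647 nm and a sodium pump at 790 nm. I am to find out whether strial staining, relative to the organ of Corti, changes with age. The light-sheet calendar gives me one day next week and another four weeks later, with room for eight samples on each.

Most people would put all sixteen into dibenzyl ether now, reasoning that the dyes will keep. But I also need the tissue background to keep. Past one or two weeks in that solvent, the stria lights up nonspecifically in both my channels, especially 790 nm, and can overwhelm the antibodies. Its pigment fades too, so my second set would look beautifully clear while giving inflated ratios. Mixing ages across days would still leave that false signal in the measurements.

So I will run two clearings, each with four young and four old cochleae. Dehydration starts three days before each booking, which keeps imaging well inside the first week. Nothing goes on a shaker, since I need the organ of Corti intact.

The second set can wait in PBS with azide, dark at 4 °C, although that hold is unvalidated. Ethyl cinnamate would allow one shared clearing, provided my targets showed through the remaining pigment.

Since the safe window is only roughly known, both batches get controls without primary antibody.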